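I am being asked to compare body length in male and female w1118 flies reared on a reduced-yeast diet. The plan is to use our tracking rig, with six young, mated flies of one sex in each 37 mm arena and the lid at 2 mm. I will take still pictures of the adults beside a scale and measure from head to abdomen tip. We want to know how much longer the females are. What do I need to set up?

The rig gives me a moment's pause, because these are the conditions in which headroom matters for behaviour. Dropping from 3 mm to 2 mm makes such flies walk less straight, and disturbs locomotion more in females than in males. If I were comparing their walking, I would raise the lid and work with an average from each video.

But my measurement is a length taken from a still picture. The flies have finished growing before they enter the arena, and the route one takes across the floor has no bearing on its size. Nor do I need to keep identities from frame to frame, since I can measure all six in a single image. Limited headroom is useful here, as it keeps them from obscuring one another.

I will calibrate the scale at the level of the flies, choose a sharp picture with the bodies lying level, and use the same landmarks throughout. I will note each fly's rearing vial and compare the sexes within vials. The lid stays at 2 mm.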